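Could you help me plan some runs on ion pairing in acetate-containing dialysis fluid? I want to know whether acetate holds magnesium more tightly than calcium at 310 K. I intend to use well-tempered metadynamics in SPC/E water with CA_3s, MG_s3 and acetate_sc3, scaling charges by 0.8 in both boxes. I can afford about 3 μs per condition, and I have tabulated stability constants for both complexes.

Using one factor for both boxes is customary, but with your parameters it underbinds calcium while leaving magnesium acceptable. You would get an artificial magnesium advantage of about 3 kJ/mol that extra microseconds cannot remove.

Run the calcium box at 0.85 and the magnesium box at 0.8, which brings both into their experimental ranges in this setup. Verify each binding free energy and their difference against your tabulated constants, after standard-volume and ionic-strength corrections. Use that pair of factors for your comparison, and redo the check if you switch ion or water models.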